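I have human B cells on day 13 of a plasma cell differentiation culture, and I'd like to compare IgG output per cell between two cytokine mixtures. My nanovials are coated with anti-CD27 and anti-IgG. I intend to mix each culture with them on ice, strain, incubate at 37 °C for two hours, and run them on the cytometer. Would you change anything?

I would make two changes. First, add unconjugated anti-IgG at about 25 µg/mL to the chilled cells before they touch the nanovials, and leave it in throughout loading. Plasma cells leak IgG even on ice, and once captured on neighboring nanovials it makes non-secretors look positive. Rinse the blocker away with cold buffer on the strainer before warming, or it will steal real signal.

Second, collect for about 30 minutes, because two hours can saturate the nanovials and flatten differences. The dose is only a starting point, so compare IgM-positive cells with and without it.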